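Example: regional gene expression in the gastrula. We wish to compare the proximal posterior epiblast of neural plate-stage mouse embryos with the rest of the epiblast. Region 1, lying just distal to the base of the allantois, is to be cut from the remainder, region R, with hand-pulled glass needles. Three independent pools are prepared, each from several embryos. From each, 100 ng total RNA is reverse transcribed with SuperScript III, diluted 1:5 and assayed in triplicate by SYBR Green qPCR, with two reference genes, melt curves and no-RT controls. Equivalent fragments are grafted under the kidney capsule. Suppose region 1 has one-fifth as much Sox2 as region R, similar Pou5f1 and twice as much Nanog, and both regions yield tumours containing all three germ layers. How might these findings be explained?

The natural reading is that the epiblast is already regionally patterned but remains pluripotent in both parts. Sox2 is favoured anteriorly, where neuroectoderm will form, and declines near the primitive streak. Nanog persists posteriorly, where Nodal and Wnt signalling are strong, while Pou5f1 is still widespread.

Could primordial germ cells, which lie at the base of the allantois and express all three genes, have distorted region 1? There are only a few dozen at this stage, and the cut would capture just some, among roughly hundreds of epiblast cells. If they made up 5% of the sample, each would need about twenty times the Nanog of its neighbours to double the total, which is implausible beside epiblast that itself expresses Nanog. Nor could so small an admixture lower Sox2 fivefold, and region R forms tumours without their help.

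The regional interpretation therefore holds. The two regions express different balances of pluripotency factors, yet each, as a population, can still generate all three germ layers. The lower Sox2 of region 1 reflects posterior identity and is compatible with retained pluripotency.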